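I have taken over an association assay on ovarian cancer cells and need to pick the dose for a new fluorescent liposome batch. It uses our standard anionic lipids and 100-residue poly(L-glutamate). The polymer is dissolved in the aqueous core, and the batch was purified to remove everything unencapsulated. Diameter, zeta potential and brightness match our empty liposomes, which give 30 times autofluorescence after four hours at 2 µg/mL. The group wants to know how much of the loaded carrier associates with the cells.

A rushed plan might react to the polymer's name and call for ten times the lipid, wasting material and possibly pushing the assay into saturation.

That allowance belongs to liposomes with poly(L-glutamate) densely end-grafted on the outside, near 0.15 weight equivalents of polymer to lipid. There, association can drop about tenfold, probably because a hydrated brush keeps the membrane away from cells. Adsorbing the chains over poly(L-arginine) can instead raise it about tenfold. Both figures rest on one ovarian line, and other grafts can help, as hyaluronan can in CD44-rich liver cancer cells.

All of those effects require polymer on the outer surface. Mine is in the core, so cells meet the same lipid surface as usual. I will run the standard assay.

First, I will request the normal amount of lipid and keep the dose at 2 µg/mL. With equal brightness, I expect a reading near 30 times background.

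Second, I will seed replicate wells for loaded liposomes, empty liposomes and untreated cells. The empty ones are our routine reference and account for how the cells behave that day. I will also include the usual cell-free wells to see what washing leaves behind.

Third, I will dose both preparations equally, incubate for four hours, wash all wells alike, and check that the cells look healthy. I will read them with our existing settings.

Fourth, I will subtract autofluorescence from both signals and divide the loaded value by the empty value. Dose and brightness already match, so no further correction is needed. I expect a ratio close to one.

Finally, I will report that ratio with the spread among replicates. I will call it association, because this reading counts particles on the cell surface as well as those inside.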